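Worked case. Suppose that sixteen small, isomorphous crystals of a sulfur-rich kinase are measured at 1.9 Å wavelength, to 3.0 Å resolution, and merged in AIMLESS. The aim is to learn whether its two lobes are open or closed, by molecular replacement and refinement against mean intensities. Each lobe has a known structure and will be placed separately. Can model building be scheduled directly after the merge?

Bias towards the starting model is a small risk, since placing the lobes separately imposes no hinge angle.

Many crystals are being brought to one scale, and any such correction leaves small errors that can swamp an equally small difference. This probably explains why a conventional merge can defeat sulfur SAD, which rests on differences of about 1% between Friedel mates. In that work, one remerges with phenix.scale_and_merge before blaming the crystals.

The sulfur signal may well be lost here too, but this analysis averages the mates and never uses their difference. Moving a whole lobe changes the mean intensities far more than residual scaling error does. Schedule building straight after AIMLESS, place both lobes, refine them first as rigid bodies, and read the hinge angle from the refined model.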